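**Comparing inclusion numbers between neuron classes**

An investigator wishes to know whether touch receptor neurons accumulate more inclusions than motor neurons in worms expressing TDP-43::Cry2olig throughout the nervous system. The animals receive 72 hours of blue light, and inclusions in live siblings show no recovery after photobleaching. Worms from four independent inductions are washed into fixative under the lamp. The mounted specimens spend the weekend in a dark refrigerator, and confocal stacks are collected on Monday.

A gap between induction and imaging matters when the animals spend it alive in darkness. Under those conditions, even inclusions that appear immobile for six hours may dissolve at about twelve, and their lifetime must be measured. Experience varies between laboratories, so anyone holding live animals should check their own strain at the intended delay.

These specimens were fixed while still illuminated. Monday's images therefore represent the end of induction, and ordinary counting is appropriate without a dark time course.

Code the stacks to conceal their treatment, and apply the same acquisition settings and detection threshold throughout. Count inclusions along an equal length of each neurite, for example 20 micrometers from the cell body. Average within each neuron class for each animal, and subtract the corresponding mean from age-matched, unilluminated worms fixed in the same way. Then calculate the difference between classes for each induction, and report its mean and confidence interval across the four inductions. Examine expression levels as well, since a class that makes more fusion protein may form more inclusions.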